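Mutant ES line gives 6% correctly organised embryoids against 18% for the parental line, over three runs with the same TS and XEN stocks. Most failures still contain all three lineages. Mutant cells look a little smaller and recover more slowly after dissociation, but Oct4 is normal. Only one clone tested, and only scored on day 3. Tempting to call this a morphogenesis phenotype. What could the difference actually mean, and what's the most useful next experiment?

My first bet is that fewer mutant cells survive or divide after dissociation, leaving the ES compartment too small for its partners. That could spoil organisation with all three lineages present and Oct4 normal, so I wouldn't call it morphogenesis yet. For example, XEN binds ES more strongly than TS does, so your usual dose might wrap a cluster of fewer or smaller cells and shut TS out. The other candidates are a developmental delay, a clonal artefact, and a true adhesion or polarity defect.

I'd next seed the mutant at 1, 1.5 and 2 times the usual ES number alongside the parental line, holding TS and XEN constant. Count ES cells per aggregate at 24 hours and stain all three lineages, then score blind on days 2, 3 and 4, with at least 100 unselected structures per condition in each of three runs. Include a second independent clone or a rescued line as soon as possible, and check karyotype and mycoplasma meanwhile.

Recovery with extra cells points to survival, growth or cell size, while catching up by day 4 suggests delay. The XEN effect may not hold in every lab, so look for fully wrapped ES clusters at 24 hours and, if they're common, test whether less XEN helps. A normal second clone, or failure to rescue, makes the original clone suspect.

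If the defect persists at matched ES compartment size and tracks with genotype, morphogenesis becomes a fair claim. Stain for E-cadherin, podocalyxin and laminin to separate sorting, lumen and basement membrane problems. ES-only rosettes in Matrigel would then test whether polarisation fails without the other lineages. Your existing images may already show whether mutant ES compartments are smaller.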